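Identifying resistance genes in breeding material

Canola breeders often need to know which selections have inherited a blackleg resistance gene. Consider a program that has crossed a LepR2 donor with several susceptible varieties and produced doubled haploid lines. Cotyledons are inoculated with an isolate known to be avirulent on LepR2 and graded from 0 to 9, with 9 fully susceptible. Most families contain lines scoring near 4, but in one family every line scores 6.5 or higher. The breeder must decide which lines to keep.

Establish how the gene performs in that family's background before discarding any line. Reading every mean above 6 as absence of LepR2 assumes that the gene acts equally in all hosts. A weak background can add several points to an avirulent isolate's score, making a carrier look susceptible. Because the shift depends on the isolate, one well-behaved control cannot rule it out.

Begin with a homozygous reference line carrying only LepR2 in a background that expresses it strongly, such as Topas. Verify the seed, since lots with the same name can carry different genes. If possible, add a confirmed carrier in the doubtful family's background.

Inoculate each isolate onto the parents that lack the gene, and repeat the test unless they exceed about 8 by day 14. This guards against the opposite error, in which poor inoculum or a generally restrictive host imitates resistance.

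Next, challenge the reference lines and selections with several known avirulent isolates and one virulent isolate. A good reference gives roughly 2–5 with the former and above 8 with the latter. Derive the gene's cutoffs from these controls.

Grade about 32 lesions across eight seedlings on both day 10 and day 14, and examine the spread. Lesions that are contained and then collapse, or a mixture of resistant and susceptible lesions, suggest weak expression. Simply reading earlier will not solve the problem, because weak lines may already exceed 6.

Finally, compare hosts. Resistance to the avirulent isolates, with full disease from the virulent one, supports the presence of LepR2. High scores in an unvalidated background remain unresolved. They establish neither that the gene is missing nor that the isolate has overcome it, and only the strong reference settles the isolate's status.

These ranges rest on limited evidence, so check them with local controls and never use them as correction factors. Field performance requires its own testing.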